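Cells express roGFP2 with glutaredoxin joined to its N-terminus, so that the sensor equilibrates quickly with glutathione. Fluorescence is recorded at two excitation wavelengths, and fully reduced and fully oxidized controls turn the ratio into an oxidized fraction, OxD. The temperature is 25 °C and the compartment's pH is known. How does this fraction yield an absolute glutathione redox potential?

The glutaredoxin is covalently attached, so this sensor is a different protein from free roGFP2. At equilibrium, sensor and glutathione share one potential, and two-electron exchange gives E = E°′ + 12.85 ln[OxD/(1 − OxD)] − 59.16(pH − 7), in mV. E°′ reflects disulfide stability, which catalysis cannot change but an attached domain can. Any error in E°′ passes directly into E. Therefore use about −290 mV for this fusion, since the customary −280 mV reads roughly 10 mV too oxidizing. Evidence is limited, so check by titrating both proteins together.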